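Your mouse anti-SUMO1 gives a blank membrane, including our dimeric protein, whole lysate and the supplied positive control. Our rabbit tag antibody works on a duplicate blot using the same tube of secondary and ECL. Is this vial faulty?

The vial is probably fine, and the likely cause is the secondary. If that tube detects your rabbit tag antibody, it is presumably anti-rabbit and will not recognize a mouse primary. That would explain why even the positive control is blank. Check the label and switch to an HRP-conjugated anti-mouse IgG.

You can reuse the blank membrane if it has been kept clean and wet. Wash it in TBST, reblock for 30 minutes and add anti-mouse HRP at about 1:5,000 for an hour at room temperature. Wash three times for five to ten minutes and develop. There is no need to strip it, although I would repeat the primary overnight at 4°C if it has been stored for several days. Rewet dried PVDF in methanol first, and keep azide out of the secondary because it inhibits HRP.

The positive control should now appear. Lysate usually shows SUMO1-modified RanGAP1 at around 80–90 kDa, often with larger conjugates above it.

If the control stays blank, or your secondary already recognizes both species, check these in order:

- Test the detection by spotting 1 µl of anti-SUMO1 onto nitrocellulose, then drying, blocking and applying secondary and ECL. No spot suggests that you need a different or fresh secondary.
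- Stain the blank membrane with Ponceau, since a good duplicate does not prove that this one transferred. Free SUMO1 is small and is best retained on a 0.2 µm membrane.
- Probe freshly loaded positive control with a new primary dilution at the highest recommended concentration. If that fails despite good transfer and detection, the vial is suspect, so send us the lot number and images to request a replacement.

If the control works but your dimeric protein remains negative, it may be unmodified or below detection, as often only a small fraction carries SUMO. Prepare lysate with 20 mM fresh N-ethylmaleimide to block SUMO proteases, enrich the protein through its tag and probe for SUMO2/3 too. If it still runs as a dimer on reducing gels, the SUMO epitope could be buried, so try prolonged incubation in 2× SDS loading buffer and probe again once the tag blot shows conversion to monomer.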